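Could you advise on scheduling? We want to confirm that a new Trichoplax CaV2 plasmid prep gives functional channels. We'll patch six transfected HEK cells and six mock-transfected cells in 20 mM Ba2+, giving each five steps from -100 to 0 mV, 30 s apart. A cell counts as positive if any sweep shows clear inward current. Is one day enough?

Endogenous currents are the obvious concern, but your mock cells cover that. Repeating a stimulus can also mislead, when early trials depress later ones and their sizes are compared. This channel's Ba2+ currents do shrink from pulse to pulse, for unknown reasons, even with 60 s rests. That spoils current-voltage curves unless a 50 ms prepulse to -200 mV directly precedes each step.

Your score, however, needs only one response. The first sweep comes before any such loss, and smaller ones afterward cannot turn a positive cell negative. You need no prepulse, longer rests or extra cells. At under three minutes of recording per cell, plus patching, one day is reasonable, so book it as planned.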